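Does collecting two things together make one part of the other? Pellet the vesicles shed by flavivirus-infected cells, and virus particles come down too. Their RNA gets counted as vesicle cargo, and even survives an RNA-digesting enzyme, because the particles shield it.

Or deliver a reporter to a sheet of epithelial cells. The rare positives may be stray cells perched on top, which flow cytometry scores as members of the sheet. Both measurements mistake company for membership.

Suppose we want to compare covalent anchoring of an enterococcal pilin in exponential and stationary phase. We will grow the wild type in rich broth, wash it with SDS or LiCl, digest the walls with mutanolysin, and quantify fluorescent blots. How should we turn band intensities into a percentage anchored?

Our numerator would be whatever comes out with the wall, passengers included. The digest is our pellet or sheet, and stubbornly bound pilin is our virus or stray cell. The percentage can therefore run high, and a change in stickiness could pass for a change in anchoring.

Enterococci with no sortase at all can retain a pilin through both washes, shed none, and release it on digestion. So those bands measure tight association. Before calculating, fractionate a strain lacking every sortase alongside, matching loads by optical density times volume. A shift into medium or washes supports sortase dependence. Without one, a covalent claim needs chemical evidence, such as the linked peptide identified by mass spectrometry.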